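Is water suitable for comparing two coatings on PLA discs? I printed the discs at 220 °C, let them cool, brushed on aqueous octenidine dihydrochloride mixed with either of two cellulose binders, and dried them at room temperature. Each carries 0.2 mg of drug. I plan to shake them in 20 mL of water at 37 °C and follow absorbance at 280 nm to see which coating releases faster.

Choosing water from the purchased salt's solubility is standard, and it can fail when the drug has been heated to around 220 °C, which may leave it poorly soluble. Your octenidine went on after the discs cooled and dried at room temperature, so that concern does not apply.

Go ahead with water. Complete release would give just 0.01 mg/mL, comfortably below a third of the salt's solubility. Use standards in water and drug-free coated discs as blanks, sample frequently at first, correct for the drug you withdraw, and compare the two curves.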